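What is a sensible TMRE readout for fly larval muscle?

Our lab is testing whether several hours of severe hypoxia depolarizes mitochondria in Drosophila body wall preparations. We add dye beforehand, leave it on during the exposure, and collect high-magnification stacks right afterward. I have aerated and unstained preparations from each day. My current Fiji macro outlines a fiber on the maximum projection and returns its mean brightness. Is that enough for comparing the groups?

Best answer: Open the raw slices first and see whether the hypoxic mitochondria contain compact bright dots. In C. elegans muscle, wild type included, severe hypoxia generates mitochondrial protein aggregates that take up TMRE. A fiber mean includes such dots and a projection emphasizes them, so lost potential could go unnoticed. The evidence comes from worms, so if your larvae have no dots, leave out the exclusion below.

If they do, measure around them. Work on unsaturated, in-focus slices with the unstained background subtracted. Make a mitochondrial mask loose enough to retain faint organelles, preferably from a marker that is independent of potential. Have someone mark dots blind to treatment, match your detector's size, roundness and contrast limits to those marks, and apply it to everything. Expand the detections by about one resolution width and erase them from the mask. Your readout is the remaining median per larva, relative to that day's aerated controls. Give dot counts and excluded area separately.

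Small polarized mitochondria can also look like dots, so check against an aggregate marker. Make sure FCCP eliminates the retained signal, and show the comparison both with and without exclusion.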